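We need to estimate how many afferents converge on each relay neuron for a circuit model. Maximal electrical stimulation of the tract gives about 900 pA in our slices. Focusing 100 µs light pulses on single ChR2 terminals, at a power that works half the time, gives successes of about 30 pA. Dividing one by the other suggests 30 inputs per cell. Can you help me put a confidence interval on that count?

Recheck the denominator first. Terminals driven by threshold light can give late, variable, miniature-like responses near 40% of unitary size, inflating your count two- to threefold.

Increase energy at each terminal until success amplitude and failure rate plateau with tight timing, collecting 80–100 trials per setting. Secure single-fiber activation through a small spot rather than low power. Divide 900 pA by the mean plateau response, including remaining failures because the compound current includes them, then bootstrap across cells. Evidence for this bias is mixed, so see whether your 30 pA really rises.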